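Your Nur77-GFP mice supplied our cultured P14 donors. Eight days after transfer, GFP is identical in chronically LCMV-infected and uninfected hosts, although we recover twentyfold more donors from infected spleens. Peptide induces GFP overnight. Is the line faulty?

The line is very unlikely to be faulty, since peptide induces GFP. In cultured donors a week into a chronically infected host, GFP can look the same with or without antigen, so let division decide. Label with CellTrace Violet just before transfer, gate on the congenic marker, and compare the percentage fully diluted at day seven or eight against time-matched hosts infected with a GP33 mutant that P14 cells cannot recognise. Your twentyfold difference suggests recognition, but uninfected hosts don't control for bystander proliferation. Trust GFP only once it separates those two infections.

Why GFP goes flat is uncertain. The donors may have responded early and now receive little effective TCR signal. Recovery reflects the whole eight days, whereas GFP mostly reflects the last few and is diluted by division. Persistent stimulation and PD-1 strongly dampen TCR signalling in chronic LCMV, and saturating peptide in a dish can override that.

The next possibility is that the antigen has gone. A large dose of activated P14 cells can control the infection or select GP33 escape variants. Titre the virus in serum and spleen, and if it has cleared, reduce the transfer, using a few thousand naive cells before infection if your question allows.

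The third is that a small difference is hidden by background. Culture activation raises GFP, and self-MHC maintains a basal level. Compare both groups with naive reporter and GFP-negative P14 cells, and measure GFP on transfer day. If it is still high, rest the cells in IL-7 or IL-15 without peptide for a few days. Acquire them unfixed, as permeabilisation can lose GFP.

The quickest way to separate these is to transfer about a million fresh, naive, CellTrace Violet-labelled reporter P14 cells, with a distinct congenic marker, into infected and control hosts on day eight. Read both donor populations 16 to 24 hours later. Newcomers that brighten only with GP33 mean that antigen is present and the originals aren't reporting it. If both stay at baseline, suspect antigen loss, and sequence the GP33 region if titres remain high.

I'd also add a harvest one or two days after the original transfer to look for an early signal, and stain for PD-1 and TOX on day eight, using a separate tube for TOX. If it remains ambiguous, compare recovered and naive cells across a four to six hour peptide titration, which reveals lost sensitivity that an overnight high dose hides.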